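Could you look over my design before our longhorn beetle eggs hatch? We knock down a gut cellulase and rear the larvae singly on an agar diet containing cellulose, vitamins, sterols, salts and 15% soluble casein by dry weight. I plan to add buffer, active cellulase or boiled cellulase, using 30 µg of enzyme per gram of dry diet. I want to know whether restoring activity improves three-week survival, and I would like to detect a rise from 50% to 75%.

Your three groups will do. Boiled enzyme can partly rescue larvae when poor digestion leaves their dietary protein out of reach, as it does inside intact leaf cells. That situation calls for an unrelated protein control and larger groups. Your diet, however, supplies 150 mg of soluble casein per gram, with no cell walls around it. The supplement adds one part in five thousand to that supply, so expect boiled enzyme to behave like buffer.

Size the experiment for the full difference. For 80% power at two-sided α = 0.05, use n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)². Your survival proportions of 0.50 and 0.75 give 55 larvae per group. Individual housing means that you need no cage adjustment.

Randomize hatchlings among treatments, and add the enzyme after the agar has cooled. Confirm that the boiled stock is inactive and that the active stock works in the diet and in the gut. Record deaths daily and fit a Cox model. If active enzyme outperforms both controls, you can attribute the improvement to cellulase activity.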